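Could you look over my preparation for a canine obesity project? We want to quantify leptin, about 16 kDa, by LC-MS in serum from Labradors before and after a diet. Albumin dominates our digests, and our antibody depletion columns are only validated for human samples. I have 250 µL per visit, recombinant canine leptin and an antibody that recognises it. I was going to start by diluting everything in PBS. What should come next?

Replace the PBS with pure water, then remove the bulk protein with 60% acetonitrile. This separation needs a solvent range in which albumin precipitates while small proteins remain dissolved. Added salt brings small proteins down earlier and can erase that range. Retreating to 50% leaves more albumin behind. Skip urea as well, since the solvent itself partly unfolds carrier proteins.

Combine 50 µL serum with 50 µL water, then mix in 150 µL acetonitrile. Give it 10 minutes in a sonic bath at 20 °C and 10 minutes at 12,000 × g. Dry the supernatant under vacuum for digestion.

I cannot promise that canine leptin stays soluble, so begin with pooled dog serum at 45, 50, 55, 60, 65 and 70%. Stain for albumin and blot for leptin in every pellet and supernatant. Adopt the lowest percentage that separates them, increasing the water if none succeeds.

Finally, spike your recombinant leptin into serum and, separately, into finished supernatant. The ratio of the added signals estimates recovery. Check that sensitivity reaches your dogs' concentrations.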